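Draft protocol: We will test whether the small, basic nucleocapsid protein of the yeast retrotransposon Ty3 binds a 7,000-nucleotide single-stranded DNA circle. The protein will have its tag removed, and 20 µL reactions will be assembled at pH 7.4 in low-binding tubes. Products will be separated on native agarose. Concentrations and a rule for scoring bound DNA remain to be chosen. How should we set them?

Comments: The readout is mobility, and the substrate is a loose coil whose size is not fixed. Anything that bridges such a coil internally can make it pass through a gel more easily, whereas joining many coils holds them back. If the Ty3 protein bridges, counting only retarded DNA could miss individual complexes and measure clumping instead.

Near-saturating HIV-1 NCp7 does make dilute circles outrun free DNA when magnesium is present. Its smears and well signal reflect subsequent aggregation, encouraged by high concentrations, surplus protein, linear templates and too little salt or magnesium. Ty3 may differ, so treat these as starting conditions.

1. Incubate 1 ng/µL circles in 100 mM NaCl and 1 mM magnesium for 30 minutes at 37 °C, with 0–750 nM protein.
2. Run a 25 cm, 1% gel in 0.5× TBE at 3 V/cm for 17–18 hours, then stain.
3. Record faster bands, slower bands and smears separately, as candidate compaction, coating and aggregation.
4. Dilute both partners together, which should favour compact particles over aggregates, and confirm them by light scattering.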